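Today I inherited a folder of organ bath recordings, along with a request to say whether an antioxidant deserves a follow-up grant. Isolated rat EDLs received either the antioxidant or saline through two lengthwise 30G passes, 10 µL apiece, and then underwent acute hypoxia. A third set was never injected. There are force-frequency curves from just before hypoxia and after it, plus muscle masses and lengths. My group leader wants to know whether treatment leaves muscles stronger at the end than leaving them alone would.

I could rank the groups by percentage of force retained, but that would answer her question only if they started equally strong. They probably did not. Pushing that needle along an EDL twice costs something like 30% of its maximal specific force, much more than its diameter implies. The puncturing is responsible, with no detectable contribution from 20 µL of saline. Normalizing hides this, because punctured and intact muscles can keep similar fractions through hypoxia.

First I will confirm that handling times matched, that the tracks were consistent in number, length and direction, and that baselines were recorded after injection.

Next I will calculate baseline specific force at 100–200 Hz, where the injury shows most clearly. The uninjected set should reach our customary value, with saline near 0.7 of it. Antioxidant baselines slightly lower than that would not by themselves prove toxicity.

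Then I will divide each muscle's final force by its own baseline. Comparing those fractions between antioxidant and saline tells me whether the compound protects.

The grant decision also needs final force in N/cm² for all three groups, because final force = baseline × retained fraction. If treated muscles start at 0.7 of normal, their retained fraction must be 1/0.7, or about 1.4 times the uninjected fraction, merely to break even. The antioxidant could offer real protection and still miss that mark, so I will report the two conclusions separately.

The folder has no needle-only group, so I will request a pilot with one alongside fresh untreated and saline muscles. Similar needle-only and saline forces would point toward fewer or shorter passes in the follow-up. Much weaker saline muscles would send me to the solution and its volume.

My 0.7 is a rough figure from sparse evidence, to be replaced by our measured ratio. I cannot assume that it holds in living rats given time to recover.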